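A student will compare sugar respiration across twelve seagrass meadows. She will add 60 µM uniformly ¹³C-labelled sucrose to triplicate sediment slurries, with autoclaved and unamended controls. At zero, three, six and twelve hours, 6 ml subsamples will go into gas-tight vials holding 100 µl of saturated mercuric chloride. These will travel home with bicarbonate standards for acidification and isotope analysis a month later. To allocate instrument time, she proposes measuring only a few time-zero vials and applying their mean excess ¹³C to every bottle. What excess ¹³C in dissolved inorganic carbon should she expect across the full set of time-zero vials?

Time-zero excess should be near zero if mercury stops metabolism immediately and keeps it stopped for a month. Saturated mercuric chloride is about 0.27 M, so each vial gets 27 µmol, or roughly 4.5 mM. That is ample for seawater, but these vials contain seagrass sediment.

Sulfide removes mercury about one for one as extremely insoluble HgS. Dissolved sulfide at 1 mM would take only 6 µmol. However, iron monosulfide also reacts, and can range from below one to tens of micromoles per millilitre of sediment. If a vial holds 2 ml of sediment, about 14 µmol per ml would consume the whole dose, before counting binding to organic matter. Sandy, oxidized samples should be killed, while sulfidic muds may keep metabolizing.

Would a little survival matter? The sucrose supplies 720 µM of labelled carbon. Converting just 1% adds about 7 µM to perhaps 3 mM DIC, or roughly 0.24 atom percent excess, over 200 per mil. Storage also lasts sixty times longer than the incubation, so even 2% residual activity could rival the twelve-hour signal. Respiration during a minute of handling is small by comparison, and acid hydrolysis of sucrose yields sugars with essentially no CO₂. The autoclaved controls and bicarbonate standards could look perfect throughout, since neither contains living cells.

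I therefore expect uneven time-zero values: near zero where mercury remains in excess, but potentially tens to hundreds of micromolar excess ¹³C in sulfide-rich meadows. I can't say how many will fail without knowing their sulfide content, but across twelve sites the risk is substantial, and a shared mean could turn preservation differences into apparent respiration differences.

She should measure time zero for every bottle. Because subtraction cannot repair later vials that also kept respiring, she should also pass all subsamples through 0.2 µm filters, with minimal air contact, directly into the poisoned vials.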